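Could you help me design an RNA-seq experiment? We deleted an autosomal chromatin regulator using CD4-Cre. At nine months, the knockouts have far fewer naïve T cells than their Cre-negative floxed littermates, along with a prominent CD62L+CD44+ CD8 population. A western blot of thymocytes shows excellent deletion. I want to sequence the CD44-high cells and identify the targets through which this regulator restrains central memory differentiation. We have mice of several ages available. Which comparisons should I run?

Genotype those cells before sequencing them, because they may still have your gene. CD4-Cre misses under 1% of thymocytes, too few to show on your blot. If mutants dwindle and divide poorly, these escapees expand into the empty space and become CD44-high. They can fill an entire subset, so your target list could simply describe normal cells responding to lymphopenia.

1. Obtain absolute CD4 and CD8 subset counts at about 2, 6, and 12 months.

2. Sort naïve, CD62L−CD44+, and CD62L+CD44+ cells of both lineages from young and old mice. Run genomic PCR that distinguishes floxed from deleted alleles. This is the decisive step, so include subsets whose frequencies look normal. Virtual memory markers cannot replace it, since escapees may carry them too.

3. Where both bands appear, run qPCR. Calculate ΔCt as the floxed exon's Ct minus that of an unaffected locus, then subtract the ΔCt of Cre-negative floxed cells to get ΔΔCt. The retained allele fraction is r = 2^(−ΔΔCt). With two floxed alleles, the fraction of cells keeping an intact copy lies between r and min(2r, 1). Remove these from your mutant counts.

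4. Let the genotype choose the experiment. If the population retains the gene, report mutant cell loss with compensatory outgrowth, and sequence confirmed deleted naïve cells from young mice against matched controls. If it is fully deleted, sequencing it is reasonable, although both altered differentiation and homeostatic expansion remain possible.

5. Investigate the defect in young, confirmed mutant cells, since outgrowth alone cannot separate poor survival from poor proliferation. A 14-day BrdU pulse with a 60-day chase helps distinguish production from persistence. Transfer dye-labeled naïve cells into Rag-deficient hosts, checking homing on day 2 and division on days 4 to 7. Mutants that cannot divide there are unlikely to have generated your population.

6. To find targets in true memory cells, delete the gene inducibly after a primary response.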